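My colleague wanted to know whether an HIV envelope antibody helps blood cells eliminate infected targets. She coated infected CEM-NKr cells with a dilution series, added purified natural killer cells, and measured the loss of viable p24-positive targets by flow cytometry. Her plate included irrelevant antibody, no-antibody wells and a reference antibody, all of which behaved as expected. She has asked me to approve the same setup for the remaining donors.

The setup is suitable. CEM-NKr cells become a concern when monocytes must engulf them whole, because they are probably too large and can make active antibodies look inactive. Reports on that differ, so anyone measuring engulfment should check the line against primary CD4+ T cells.

Her effectors, however, are natural killer cells, which kill through contact and never need to enclose the target. She should keep the line and proceed. For each donor, she can calculate the percentage loss of infected targets relative to no-antibody wells and compare it with the irrelevant control.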